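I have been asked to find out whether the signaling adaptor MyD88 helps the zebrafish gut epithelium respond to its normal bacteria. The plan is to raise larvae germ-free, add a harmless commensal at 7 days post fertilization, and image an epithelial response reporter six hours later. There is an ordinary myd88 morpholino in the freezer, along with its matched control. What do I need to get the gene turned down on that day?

My reflex is to inject eggs, but that oligo will be wearing off after about day 5. Next I think of gavage or a cell-penetrating conjugate, since morpholinos cross membranes poorly. I can start without either. Plain morpholino in the water of 6-day larvae acts in the intestine, and although knockdown is partial, it can change a phenotype. Oligos against ASC or IL-1β given this way prevent myeloid cells from accumulating after a high-cholesterol meal.

So on day 6 I'll bring the sterile medium to 20 µM oligo, wait 24 hours, and leave it in for the six hours with bacteria. Siblings get the control on the same schedule. If MyD88 is long-lived, I'll need a longer soak for the existing protein to decay. I'll look first at the mid-intestinal epithelium, where tagged oligo is seen.

This target and challenge go beyond the established cases, so a normal response won't tell me that MyD88 is dispensable. To check delivery, I'll give ubiquitous-GFP siblings 20 µM untagged anti-GFP or control oligo from day 6 for 48 hours and score gut dimming blind. I'll set up those dishes with the next clutch.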